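**A transported substrate can lower ABCG2 ATPase activity in nanodiscs**

At 50 µM, the transported drug topotecan stimulates ATP hydrolysis by purified human ABCG2 in liposomes but lowers it in nanodiscs, where basal activity is much higher. This happens in MSP1D1 discs containing brain polar lipid and cholesteryl hemisuccinate (CHS) at 4:1 by weight. If you assume that substrates always stimulate, you could misclassify one as a pure inhibitor.

Before classifying a compound that lowers the nanodisc rate, follow these steps. The conditions are workable, though not shown to be better than alternatives.

1. Reconstitute ABCG2 into liposomes of 4:1 brain polar lipid to cholesterol, at 100:1 lipid to protein, both by weight.
2. Measure hydrolysis with and without 50 µM compound at 37 °C, using 2 mM ATP and 10 mM MgCl₂. Compare each system with its own drug-free control, because a stimulated liposome rate can be below a reduced nanodisc rate.
3. Measure the compound's own uptake into the liposomes with and without ATP, since competition with another substrate does not prove transport. As a positive control, use 50 µM estrone-3-sulfate (E1S) with tritiated tracer, 2 mM ATP and 5 mM MgCl₂ at 30 °C. This assay works for E1S but needs validating for other compounds, so a lack of uptake alone does not rule out transport.

The cause of the reversal is not established. Topotecan, which is bulkier than E1S, may slow the transporter's closure enough to fall behind the fast drug-free cycle in nanodiscs. Alternatively, CHS may already stimulate ABCG2, and topotecan may replace it as a weaker stimulator. The steps apply either way.

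The reversal is known for this drug, concentration, transporter and disc formulation, and its wider reach is not established. Expecting stimulation remains right for both substrates at 50 µM in these liposomes, and for 50 µM E1S in these nanodiscs despite their high basal rate. With an established inhibitor such as Ko143, a strong decrease does reflect inhibition.

To screen in nanodiscs or another formulation, first compare vehicle, Ko143, 50 µM E1S and several topotecan concentrations including 50 µM, in two independent reconstitutions. This shows whether topotecan lowers the rate there, but not why. If Ko143 has no effect, troubleshoot the preparation. If Ko143 inhibits and both substrates stimulate, keep the assay as a first screen, but confirm by transport because other substrates could behave differently. If topotecan lowers the rate or leaves it unchanged, classify compounds in liposomes using the steps above.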